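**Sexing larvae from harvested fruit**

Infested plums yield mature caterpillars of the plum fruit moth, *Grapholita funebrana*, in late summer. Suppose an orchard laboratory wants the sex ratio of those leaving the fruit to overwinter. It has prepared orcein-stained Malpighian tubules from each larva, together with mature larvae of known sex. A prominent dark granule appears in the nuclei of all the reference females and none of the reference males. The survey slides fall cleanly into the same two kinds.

A hasty report might label every negative undetermined because the larvae are old, and so replace a sound estimate with a needlessly wide range.

That caution belongs to species in which the granule, the W chromosome body, becomes hard to see as ploidy rises. Female *Lobesia botrana* show it clearly in the third instar but may show nothing in the large nuclei of the fifth. Even *Grapholita molesta*, a close relative of the plum fruit moth, has a relatively small body by then. Where females can be missed, use young larvae or examine the gonads.

The species here is *G. funebrana*, which keeps a single large body in highly polyploid nuclei. Although that description rests on limited material, the laboratory's own reference females confirm it at the relevant stage.

Proceed with standard scoring. Examine many nuclei on each slide, enter larvae with a recurring granule as female, and enter those without it as male. Divide the female count by the total examined and report the proportion without adjustment.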